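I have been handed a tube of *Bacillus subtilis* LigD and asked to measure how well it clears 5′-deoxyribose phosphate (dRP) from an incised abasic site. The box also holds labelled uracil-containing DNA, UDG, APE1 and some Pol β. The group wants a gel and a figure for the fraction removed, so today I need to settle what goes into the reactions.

Most people would copy the Pol β recipe and leave out metal and nucleotides, since lyase chemistry uses neither. If I did that, I could get a perfect positive control beside a falsely negative LigD lane. UDG and APE1 leave one template base unpaired, and LigD seems to act only when the upstream end reaches the downstream duplex.

So I have to let it fill that position. I will use 0.6 mM MnCl₂, keep excess EDTA out, and supply the complementary dNTP or NTP at 10 µM. The ribonucleotide should favour sealing. Free ddNTP is tempting as a way to stop ligation, but it goes in poorly and would leave most gaps open.

The structural explanation is only an inference, and I want to see the dependence myself, so one tube gets manganese alone.

I will start at 60 nM enzyme, 30°C and 30 minutes, then stabilise with 100 mM fresh NaBH₄ on ice for a 20% urea gel. My numerator must include adenylated and sealed strands along with the 5′-phosphate band. The denominator adds the surviving dRP strand, and enzyme-free lanes will give me the background.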